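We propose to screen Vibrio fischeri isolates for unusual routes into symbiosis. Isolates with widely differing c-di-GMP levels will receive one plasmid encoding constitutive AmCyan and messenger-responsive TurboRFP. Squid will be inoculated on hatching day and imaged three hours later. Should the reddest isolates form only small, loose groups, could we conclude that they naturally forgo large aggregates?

Reviewer's comment: Every isolate will be seen only while running a reporter, yet its behaviour will be called natural. Measuring tools can act on living material without any sign of damage. Pipette recordings from brain slices, for example, can look excellent while missing connections, possibly because leaked pipette solution silences them.

Here exposure is greatest in precisely the isolates you would single out. This sensor can turn a high-c-di-GMP strain's large aggregates into diffuse groups in squid while performing well in culture. Expression load is the suspected cause, and other isolates are untested, but your unusual route could be an artefact.

Please add a version of each isolate carrying only constitutive GFP, in separate animals at matched dose and time. Base all areas and counts on these, zeros included. Starting with the reddest isolate, compare area, number and compactness across versions, using constitutive mCherry to identify the outlier if they conflict. Interpret the sensor in the host only for isolates whose morphology it preserves.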